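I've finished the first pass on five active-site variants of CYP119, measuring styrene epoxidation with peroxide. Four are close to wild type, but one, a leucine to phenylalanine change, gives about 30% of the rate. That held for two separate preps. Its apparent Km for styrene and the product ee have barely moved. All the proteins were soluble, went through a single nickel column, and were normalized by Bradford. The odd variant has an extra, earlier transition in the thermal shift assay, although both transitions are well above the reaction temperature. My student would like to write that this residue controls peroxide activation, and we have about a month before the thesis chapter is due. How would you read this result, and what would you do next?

My first suspicion is that this variant contains less heme, with the loaded fraction working normally. Bradford counts apoprotein, and a nickel column purifies it too. A lower rate with unchanged Km and ee fits fewer working sites, and the extra early transition fits a less stable apo population. Two matching preps don't exclude this, because a mutation can impair heme loading reproducibly. I wouldn't claim control of peroxide activation yet.

1. This week, record spectra of all five variants and wild type after removing imidazole, and compare the Soret peak near 415 nm with A280. A ratio around a third of wild type would largely explain the result.
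2. Quantify heme by pyridine hemochrome and intact P450 by reduced CO difference, using 91 per mM per cm for A450 minus A490. A large 420 nm peak would suggest the other likely explanation, heme that is bound but improperly ligated. Recalculate every rate per P450, since the other four could shift too.
3. If loading is low, spend week two re-expressing the variant alongside wild type with 0.5 mM 5-aminolevulinic acid and gentler induction. You could also heat an aliquot to between the two transitions and spin out the precipitate. A higher Soret ratio, restored specific activity and loss of the early transition together would be persuasive.
4. If the rate per P450 remains low, use week three to measure initial rates across peroxide concentrations, follow Soret bleaching, and try a second substrate such as thioanisole. Faster bleaching points to inactivation, while a styrene-specific defect suggests substrate positioning. Altered peroxide dependence with both substrates would support an effect on peroxide access or activation, although it wouldn't prove a direct role.

That leaves a week for writing. If normalization removes the difference, your student can say that the substitution reduces heme incorporation with little effect on turnover or selectivity, which is a sound thesis result.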